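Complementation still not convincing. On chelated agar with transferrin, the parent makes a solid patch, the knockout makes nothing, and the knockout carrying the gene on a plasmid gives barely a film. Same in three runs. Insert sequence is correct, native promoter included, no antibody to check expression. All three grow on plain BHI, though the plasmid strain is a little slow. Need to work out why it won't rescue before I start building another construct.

My best bet is that the plasmid is the problem, through burden or too much of a membrane protein. The film suggests some function, and slow growth on BHI suggests a cost that iron starvation would worsen by inducing the native promoter. Polarity on a downstream gene is next, followed by plasmid loss or weak expression.

I'll first put the construct and the empty vector into both parent and knockout, then test matched inocula on transferrin and an unrelated iron source, with and without antibiotic. If the construct impairs the parent and empty vector doesn't, dosage is the problem, and I need a single chromosomal copy. If both impair it, the backbone or selection is responsible. Rescue only without antibiotic means I can just drop it from assay plates. Knockout with empty vector will also show whether the film is real rescue.

If the parent tolerates the construct, I'll run RT-qPCR on iron-starved cells for the gene and its downstream neighbour, with no-RT controls. Low downstream transcript calls for a nonpolar deletion or supplying both genes. Low insert transcript means rechecking the promoter, which could lie ahead of an upstream gene. Patching colonies from the film onto selective agar will reveal plasmid loss.

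If all that looks normal, I'll restore the gene at its own locus. Failure there would point to a second mutation, and I'd remake the knockout.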